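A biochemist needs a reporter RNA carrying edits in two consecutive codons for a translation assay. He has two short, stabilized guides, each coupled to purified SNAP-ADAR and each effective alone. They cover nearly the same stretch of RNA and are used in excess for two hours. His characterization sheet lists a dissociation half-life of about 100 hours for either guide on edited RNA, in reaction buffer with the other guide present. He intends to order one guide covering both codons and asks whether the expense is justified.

Start from how a molecule acquires two edits. Since both guides need the same bases, one must bind, edit and depart before the other can act. Short SNAP-ADAR guides in cells appear to depart readily, and in that setting a new design is premature because mixing the existing guides may suffice.

Here the departure rate is known. For first-order dissociation with half-life h, the fraction of duplexes that open within time t is

f = 1 − 2^(−t/h).

With t = 2 hours and h = 100 hours, f is about 0.014. Even if the first edit were instantaneous and every vacancy led to the second edit, only about 1.4% of molecules could carry both. Adding more guide would fill empty sites faster, but empty sites are what the reaction lacks.

The ordinary expectation that overlapping guides exclude each other is therefore correct for this pair. He should order the guide covering both codons, so that no exchange is required, and validate it like any new guide. Sequencing individual amplicons will show how often it places both edits on one molecule.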